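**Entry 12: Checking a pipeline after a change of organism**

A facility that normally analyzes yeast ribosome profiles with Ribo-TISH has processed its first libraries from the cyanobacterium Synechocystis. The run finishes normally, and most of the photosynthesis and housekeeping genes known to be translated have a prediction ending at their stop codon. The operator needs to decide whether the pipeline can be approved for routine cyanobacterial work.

**Possible fault:** In bacteria, Ribo-TISH tends to call small pieces within genes. In-frame pieces share the gene's stop, so this check cannot detect truncation.

**Action:** Rescore the known genes, requiring a gene and one same-strand prediction to cover at least 70% of each other. Use `bedtools intersect -u -s -f 0.7 -r -a known_cds.bed -b orfs.bed`, and divide the line count by the number of known genes. Repeat at 0.01 and 0.9.

**Interpretation:** Steady recovery suggests sound lengths. If recovery collapses as the threshold rises, inspect the lost genes for fragments before approving the pipeline.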